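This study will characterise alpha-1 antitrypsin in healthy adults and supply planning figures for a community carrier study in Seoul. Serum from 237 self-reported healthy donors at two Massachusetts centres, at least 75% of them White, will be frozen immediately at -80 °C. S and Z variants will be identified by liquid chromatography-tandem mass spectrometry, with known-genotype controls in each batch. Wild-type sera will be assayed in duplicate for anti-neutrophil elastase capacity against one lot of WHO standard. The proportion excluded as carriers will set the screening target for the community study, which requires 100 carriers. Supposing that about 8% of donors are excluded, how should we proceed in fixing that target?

The tempting calculation is 100 divided by 0.08, giving 1,250 people to screen. Let's imagine we do that in Seoul, every control passes, and we finish with almost no carriers. Where would we have gone wrong?

Misidentification is unlikely, because known-genotype controls check the mass spectrometry, and 8% is plausible for these donors. Sampling error is modest too. About 19 carriers among 237 gives an interval of roughly 5% to 12%, which would move our target to between about 800 and 2,000. Recruiting in one state matters little in itself, since living in Massachusetts should not appreciably change how wild-type antitrypsin inhibits elastase.

The step no control sees is transferring a carrier frequency between populations of different ancestry. S and Z are predominantly European alleles, with S commonest in Iberia and Z in northern Europe. Our 8% reflects a mostly White donor pool, whereas both alleles are very rare in Koreans. Even at a rough, illustrative carrier frequency of one in a thousand, screening 1,250 people would yield about one carrier, and finding 100 would take 100,000 people. The true frequency could be lower still. Deficiency in East Asia also tends to involve other rare variants, such as Siiyama, which an assay targeting S and Z would miss.

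So we should not fix the Seoul target from the 8%, because 1,250 would almost certainly fall far short. We should take variant frequencies from Korean population genome or biobank data and size the study on their lower plausible bound. If we need S and Z carriers specifically, community screening is probably impractical, and we should consider recalling genotyped participants, tracing families or recruiting elsewhere. If any deficiency allele qualifies, we should use SERPINA1 sequencing with serum concentrations and reassess feasibility. The Massachusetts sera remain useful for characterising wild-type activity.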